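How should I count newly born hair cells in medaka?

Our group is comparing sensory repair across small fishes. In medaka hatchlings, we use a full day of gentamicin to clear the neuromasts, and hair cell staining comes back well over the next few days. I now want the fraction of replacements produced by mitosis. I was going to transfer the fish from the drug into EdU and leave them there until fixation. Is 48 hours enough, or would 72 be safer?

Start earlier, by adding EdU along with the gentamicin. Extending the incubation cannot label a cell whose precursor completed its last S phase before the transfer. Zebrafish neuromasts proliferate most about 12 to 21 hours after acute damage, so your treatment may well contain the main burst. You could end up calling mitotic replacements nonmitotic.

Try 500 µM EdU throughout the exposure, with an EdU-only sibling group for background growth. Fix some of each at washout, and chase the remainder for 48 hours in plain medium. Stain for EdU, nuclei and hair cells, then score matching neuromasts in confocal stacks, averaging per fish. Final hair cell number minus the group's washout mean estimates regrowth. Check that injury raises the labeled count before comparing that count with regrowth, and remember that unlabeled cells may have come from divisions outside the pulse.

This advice rests on limited, qualitative zebrafish evidence, and medaka may run on a different clock. Test three windows first (exposure, recovery and both), and calculate your fraction from one that covers the response.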